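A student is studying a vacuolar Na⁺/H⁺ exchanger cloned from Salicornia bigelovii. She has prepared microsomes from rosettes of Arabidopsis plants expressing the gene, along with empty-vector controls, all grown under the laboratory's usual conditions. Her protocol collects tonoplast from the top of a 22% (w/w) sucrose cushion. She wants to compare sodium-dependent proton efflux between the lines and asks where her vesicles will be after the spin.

The answer follows from buoyancy. A vesicle of volume V, at radius r in a rotor turning at angular speed ω, experiences a net driving force of V(ρv − ρm)ω²r, where ρv is its density and ρm is that of the medium. It sinks while the difference is positive. It therefore collects at an interface when it is denser than the upper solution and lighter than the lower one.

For w percent sucrose by weight, density at 20°C is approximately 0.998 + 0.0038w + 0.000017w² g/mL. Setting w to 22 gives 1.09 g/mL, so the cushion works for tonoplast lighter than this.

That condition can fail. Tonoplast from Salicornia bigelovii shoots has an estimated density of 1.11–1.13 g/mL, and most would pass through. With that tissue, one would locate the markers on a continuous gradient and then bracket the peak.

Here, however, Salicornia supplied only the gene. The membranes come from Arabidopsis, whose tonoplast is light and for which this cut is established. She should follow her protocol.

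1. Resuspend both sets of microsomes in the same buffer, which must be lighter than the cushion, with identical EDTA and magnesium.
2. Layer them over 22% sucrose and spin at 100,000 × g for about two hours at 4°C.
3. Collect the band on top of the cushion, dilute it, pellet it and resuspend it in assay buffer. Avoid carbonate and urea, which open vesicles and inactivate pumps.
4. Make the routine checks for V-ATPase enrichment and contaminating membranes.
5. Confirm that ATP drives bafilomycin-sensitive fluorescence quenching and that ammonium reverses it.
6. In fresh aliquots, establish similar pH gradients, add sodium and compare initial rates of fluorescence recovery at equal protein.

Her vesicles should be at the usual interface, and she has no need to redesign the layers.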